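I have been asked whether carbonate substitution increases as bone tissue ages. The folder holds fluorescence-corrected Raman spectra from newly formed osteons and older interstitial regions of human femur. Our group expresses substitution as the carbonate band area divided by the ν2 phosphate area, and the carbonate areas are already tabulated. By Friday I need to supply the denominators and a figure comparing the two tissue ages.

I should fit the matrix shoulder near 393 cm⁻¹ separately before calculating any ratio. Left in the denominator, it depresses carbonate-to-phosphate most in the less mineralised young osteons, so I could create an age trend from mineralisation alone. Pinning a baseline on it, anywhere around 380–410 cm⁻¹, would sacrifice true phosphate instead.

My baseline, if needed, will join 370–378 to 495–505 cm⁻¹. I'll model 375–500 cm⁻¹ with five non-negative Gaussians: an organic one restricted to 388–397 cm⁻¹, and four width-limited phosphate ones starting at 420, 430, 450 and 460 cm⁻¹. The average spectrum will set centres and widths, which can then move only slightly in individual fits. Each denominator is the sum of 1.0645 × height × full width at half maximum over the four phosphate peaks alone.

Before drawing the figure, I want flat residuals under the shoulder in both groups, totals insensitive to my initial guesses, and organic areas that follow amide III. This procedure is only lightly validated, so I'll also ask for an EDTA-demineralised piece and scale its spectrum by amide III to gauge leftover matrix signal.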